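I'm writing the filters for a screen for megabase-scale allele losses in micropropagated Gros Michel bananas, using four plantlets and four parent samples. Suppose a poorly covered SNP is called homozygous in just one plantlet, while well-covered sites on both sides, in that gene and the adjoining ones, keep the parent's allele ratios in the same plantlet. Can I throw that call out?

Yes. A loss found in only one plantlet deserves keeping when it forms a cluster across neighboring genes, because plants from one cultured line can carry different large losses, and demanding agreement would hide them.

In your example, though, the flanking sites keep their parental ratios in that very plantlet. A megabase-scale event would shift them too, whether it arose by deletion or recombination. With few reads, missing one allele by chance is easy. Discard the call and continue with your normal depth filter.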